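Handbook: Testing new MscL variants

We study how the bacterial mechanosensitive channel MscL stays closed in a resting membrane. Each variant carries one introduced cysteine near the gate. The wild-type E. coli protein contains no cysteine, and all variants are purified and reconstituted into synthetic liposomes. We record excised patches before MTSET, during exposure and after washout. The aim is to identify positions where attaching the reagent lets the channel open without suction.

Compare each patch with its own baseline, and attribute a lasting change to modification of the introduced cysteine.

That reasoning fails when the starting channel also responds. C832A-CFTR, for example, retains native cysteines. Cytoplasmic MTSES at 50 µM inhibits it severely and irreversibly, while MTSET doubles or triples its current before or after PKA. A persistent threefold rise there is uninformative, and responsive regulatory sites give around ten- to twentyfold before PKA. Reports of this behavior are mixed, so anyone moving to CFTR should measure it on their own rig.

Our preparation contains purified protein and synthetic lipid, and the introduced cysteine is the only thiol in each subunit. The ordinary before-and-after procedure therefore applies.

1. Remove any reducing agent left from purification, because it would consume the reagent.
2. Form a stable seal and record without suction at a fixed voltage. This establishes how often the unmodified variant opens.
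3. Apply brief suction, then release it. Seeing openings confirms that the patch contains working channels.
4. Dilute MTSET immediately before use, because it hydrolyzes within minutes in buffer.
5. Apply it without suction until activity stops changing, so that a slow reaction is not cut short.
6. Wash thoroughly and record again at the original voltage. Covalent modification persists, whereas effects of free reagent should disappear.
7. Confirm that any new current shows discrete channel openings, since a failing seal also passes more current.
8. Calculate the change as mean leak-subtracted current after washout minus that before treatment. Use a difference because the baseline is often zero.
9. Repeat with independent reconstitutions, because channel numbers and resting tension vary among patches.

Report reproducible, lasting activation as an effect of labeling that position. Interpret silent positions cautiously, since the reagent may never have reached them.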